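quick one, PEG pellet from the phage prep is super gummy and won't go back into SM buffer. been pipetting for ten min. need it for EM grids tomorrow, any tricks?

Stop pipetting, since it can break tails, and let it soak. Cover the pellet with more SM (about 0.5 to 1 mL per 50 mL of starting lysate) and leave it at 4 °C overnight, rocking gently if you can. It will usually loosen by morning.

- If it pulls into strings, host DNA is probably holding it together. Add DNase I to about 10 µg/mL for 30 minutes at room temperature or 37 °C before the soak.

- If it stays waxy or cloudy, that is probably PEG and debris. Gently invert with an equal volume of chloroform, spin at about 3,000 to 5,000 g for 10 minutes and keep the top layer. Skip the chloroform if your phage might contain lipid.

- If lumps remain, spin them out and use the supernatant. You only need 3 to 5 µL per grid, ideally at 10⁹ PFU/mL or more.

Leftover PEG spoils negative staining, so do two or three buffer exchanges in a 100 kDa spin filter if you have one, and make grids both neat and at 1:10.

As a backup, spin 1 mL of the original lysate at about 20,000 g for an hour in the cold, wash twice with 0.1 M ammonium acetate using the same spin, and resuspend in 30 to 50 µL.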